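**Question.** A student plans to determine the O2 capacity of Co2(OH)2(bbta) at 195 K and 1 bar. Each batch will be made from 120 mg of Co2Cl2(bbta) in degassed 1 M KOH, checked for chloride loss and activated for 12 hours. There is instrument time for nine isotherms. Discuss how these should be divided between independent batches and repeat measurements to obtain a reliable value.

**Model answer.** Every batch passes through the same severe treatment, with no milder one for comparison. Quality commonly rises with the intensity of a step and then falls as competing processes take over, and replication cannot expose a loss common to all samples. Porous polymer particles offer an example: increasing the oil in the emulsion first widens their pores and then narrows them, possibly because the pore former has time to leak out.

The severe treatment here is KOH, which can convert part of the sample to Co(OH)2, probably by stripping out cobalt. Chloride would still disappear. A nonporous impurity lowers uptake roughly in proportion to its mass fraction, so nine isotherms could agree closely on an underestimate.

The student should first change to a weak base. Each batch needs three 24-hour soaks at room temperature, each in 120 mL of fresh 1 M aqueous ammonia, then three days of water washes. Since the KOH problem is not found consistently across labs, one KOH batch should be compared with these by diffraction, looking for Co(OH)2. Three ammonia batches that pass this check and CHN analysis can then be measured three times each, with uncertainty calculated from the batch means and an expected capacity near 7.6 mmol/g.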